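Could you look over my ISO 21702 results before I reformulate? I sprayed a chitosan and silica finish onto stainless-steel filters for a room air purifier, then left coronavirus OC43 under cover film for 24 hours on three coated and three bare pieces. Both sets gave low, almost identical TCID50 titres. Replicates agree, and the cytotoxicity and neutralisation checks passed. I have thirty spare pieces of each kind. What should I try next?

Keep the formulation for now. Steel filter alone can remove upwards of four log of recoverable OC43 under those conditions, so your tie could mean that both surfaces are active. Neither check would reveal that. The effect is documented for just one filter material, so test yours.

First, repeat the run with three empty sterile plastic dishes, using the same inoculum, film, incubation and recovery. Wash off three extra bare pieces immediately.

Work in mean log₁₀ titres per cm². Immediate recovery minus plastic is natural decay. Plastic minus bare is the steel's contribution. Bare minus coated is your standard result. Plastic minus coated describes the whole filter, including any exposed metal, and should be labelled non-standard.

If bare steel falls well below plastic, change the exposure. Put 75 µL on coated and bare 2.5 cm squares and on plastic, leave them uncovered in the safety cabinet until dry, roughly three hours, then recover and titrate. Provided steel now tracks plastic, you can credit bare minus coated to your finish.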